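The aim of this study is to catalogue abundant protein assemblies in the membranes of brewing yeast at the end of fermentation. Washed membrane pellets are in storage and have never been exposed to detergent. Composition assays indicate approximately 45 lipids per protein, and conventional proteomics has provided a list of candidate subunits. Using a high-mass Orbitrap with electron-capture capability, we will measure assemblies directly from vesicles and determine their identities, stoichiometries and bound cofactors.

The central decision is to match supercharger strength to lipid content. We will use 5% (v/v) plain glycerol. Removing all glycerol and adding glycerol carbonate or 3-nitrobenzyl alcohol would follow recipes intended for liposomes with up to 1,000 lipids per protein. Our membranes have about twentyfold less lipid to shed, and their crowding favors aggregation that can end a spray early. Glycerol should provide sufficient charge while stabilizing the vesicles.

1. We will homogenize pellets in 500 mM ammonium acetate and use nitrogen cavitation, avoiding the local heating of sonication. Starting at 750 psi for 20 minutes on ice, we will adjust pressure until light scattering shows uniform 100–200 nm vesicles.
2. After cleanup on a 100 kDa filter, samples will be brought to 500 mM ammonium acetate, 5% glycerol and about 300 μg/mL protein.
3. We will use uncoated 4–5 μm emitters and a platinum wire at 1.2–1.5 kV. Emitter size and position will be fixed, since charging depends on initial droplet diameter.
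4. Surveys will start at −160 V desolvation and 300 °C, with about 5 V in the collision cell.
5. Matched samples with and without glycerol will be run at identical settings. We will accept the formulation if it resolves more complexes without collision-cell activation and sprays throughout a full acquisition. Any other concentration must meet the same criteria.
6. Isolated complexes will be identified by combined electron-capture and collisional fragmentation, averaging about 2,000 microscans.
7. We will separately eject subunits, confirm that product masses and charges sum to those of the precursor, and check for expected cofactors.

Step 5 is essential because support for this formulation is narrow and bacterial, and the lipid-ratio explanation remains unproven. Detection favors abundant proteins with large solvent-exposed regions, so we will not report undetected, deeply embedded proteins as absent.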